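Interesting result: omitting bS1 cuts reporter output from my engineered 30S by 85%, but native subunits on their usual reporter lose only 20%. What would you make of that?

My best bet is that your engineered reporter depends more on bS1 for initiation. bS1 helps recruit mRNA and unfold structure around the start site, so a weak or partly buried ribosome binding site needs it much more than a strong, exposed one. However, you changed both subunit and message, so you can't yet attribute the difference to the engineering.

I would consider three explanations, in this order:

- The message is responsible. Weak Shine-Dalgarno pairing or a structured leader would do it, and an unstructured, A/U-rich leader with good pairing and spacing should reduce the dependence.
- The native subunits still carry bS1. Ordinary preparations retain variable amounts, whereas reconstituted or heavily washed ones may have almost none, so omission means different things. Check both by gel or western blot, and deplete the native ones on poly(U) resin if necessary.
- The engineered subunits are less efficient at initiation or partly misfolded, and bS1 compensates. Heat reactivation at 42 °C in about 20 mM magnesium may narrow the gap if misfolding contributes.

The quickest discriminating experiment is to run both subunits on both reporters, with and without bS1. If yours are orthogonal, keep the leader and coding sequence identical and swap only the Shine-Dalgarno sequence to match each subunit. Dependence that follows the leader implicates the message, while dependence that follows the subunit points to bS1 carryover or the engineering.

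Include a titration at roughly 0, 0.5, 1 and 2 bS1 per 30S, since a large excess can inhibit by binding mRNA. Compare initial rates after background subtraction, because a strong native reaction can exhaust its resources and hide a large rate loss at the endpoint. Also check whether your 50S stock brings in bS1.

If the difference survives matched leaders and equal depletion, you have a real property of the engineered subunit worth pursuing. If you mainly need output, just keep bS1 in at the best ratio.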